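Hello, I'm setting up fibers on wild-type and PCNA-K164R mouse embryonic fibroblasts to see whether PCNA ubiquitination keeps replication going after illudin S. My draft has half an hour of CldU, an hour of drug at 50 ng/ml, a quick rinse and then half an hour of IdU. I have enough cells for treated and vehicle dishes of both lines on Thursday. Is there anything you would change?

Yes, put about three hours in drug-free, label-free medium between the rinse and IdU, including in the vehicle dishes. Slowing develops well after washout, probably because illudin S needs activating, so your draft could make the mutant look normal. Keep CldU before treatment. The colors need not meet, and catching the defect is worth that loss. Measure them separately and use each dish's median IdU length divided by its median CldU length. This timing is provisional for mouse cells, so try zero, one and three hours, keeping the shortest that clearly separates your lines.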